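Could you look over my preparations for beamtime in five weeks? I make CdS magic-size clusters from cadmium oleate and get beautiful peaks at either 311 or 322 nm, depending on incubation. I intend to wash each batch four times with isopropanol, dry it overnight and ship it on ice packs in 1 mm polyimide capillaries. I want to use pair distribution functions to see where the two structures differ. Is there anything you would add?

What catches my eye is that your clusters carry oleate and have yet to be washed. That step can convert some into conventional quantum dots, making your structures look bigger and better ordered than they are. Use the five weeks to remake them with phenylacetate, which tends to survive purification, for reasons still unknown.

First, prepare the cadmium precursor from phenylacetic acid. Borrow the oleate conditions initially: cadmium and elemental sulfur at 4:1, sulfur at 30 mmol/kg in octadecene, and 20 minutes at 180 °C under nitrogen. Adapt these to the precursor's solubility and reactivity, and end heating before dots appear.

Next, incubate to an absorption plateau. With oleate, roughly 20 hours at 4 °C yields the 311 nm isomer, whereas 60 °C yields the other.

Then develop the washing on a small sample. Isopropanol and toluene at 3:1 by volume precipitate oleate clusters, but alcohol can push them toward 311 nm, so test an aprotic antisolvent too. Stop washing once free ligand is gone. Record absorption beforehand, after each wash and once dry. The band should hold its position and roughly 10 nm width, with no red tail developing.

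Replace overnight drying with a brief vacuum step, and reconsider the ice packs. Dry 322 nm material can convert at 15 °C, while 50 °C drives the reverse change. Dispersion half-lives at 15 °C run from under an hour to days, so time your own powders. Set drying, shipping and measurement temperatures separately for each, and measure promptly.

Finally, rerun absorption after exposure. Expect shared PDF peaks near 2.46 and 4.15 Å, with differences at 5–17 Å. The 8 Å feature should be single for 311 nm and split for 322 nm. Sharp correlations outlasting 10–20 Å point to dots.

Experience elsewhere is mixed and the case for phenylacetate is qualitative, so verify a practice batch before traveling. Matching peaks suggest, without proving, that the core is the same as with oleate.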